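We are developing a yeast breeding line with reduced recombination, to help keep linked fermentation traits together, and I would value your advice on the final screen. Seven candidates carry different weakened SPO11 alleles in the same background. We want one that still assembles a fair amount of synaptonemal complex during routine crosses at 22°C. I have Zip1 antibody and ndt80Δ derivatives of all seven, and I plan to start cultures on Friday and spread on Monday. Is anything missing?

Screen the NDT80 parents, since your crosses will never get a weekend in prophase. Given that long, some badly impaired alleles can form complex in most cells, probably because breaks keep accruing. Others improve very little. Monday's winner could therefore be among your worst breeders.

Sporulate the seven homozygous diploids and a wild type at a steady 22°C. Take a pilot series from each, extending beyond 24 hours if the background is slow, and label spreads for both Red1 and Zip1. Collect your main samples when Red1-positive nuclei and synapsis reach their maximum.

Red1 identifies prophase nuclei, giving you the stage matching you wanted from the deletion. Find at least 100 per candidate before looking at Zip1. Calculate the fraction containing two or more Zip1 lines, then the fraction of those with lines throughout. Shortlist candidates whose standing persists at neighboring times, and check that it roughly follows crossing over measured physically in unarrested cells.

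The large rescue is documented for cold arrest in just one background, so its size in yours is uncertain. Running your derivatives beside their parents would show it.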